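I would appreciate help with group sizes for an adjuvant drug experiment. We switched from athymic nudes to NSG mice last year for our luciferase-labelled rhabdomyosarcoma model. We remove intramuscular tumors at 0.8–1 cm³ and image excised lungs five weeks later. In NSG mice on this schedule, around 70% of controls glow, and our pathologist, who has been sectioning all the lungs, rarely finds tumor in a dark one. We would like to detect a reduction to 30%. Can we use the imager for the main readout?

Yes, you can. A strain switch causes trouble when the new host carries deposits too small for the camera. The luminescent fraction can then collapse while true incidence holds steady, and the study has to be built around histology. Evidence for that effect is narrow and laboratories report mixed results, so it needs checking in each host. Your pathologist has already done that by examining dark NSG lungs, and your control rate also comes from NSG mice. The ordinary design is appropriate.

1. Define the primary endpoint as the proportion of mice whose excised lungs exceed your existing luminescence threshold. Write that threshold into the protocol before dosing begins.

2. Calculate the group size for 80% power at two-sided 5% significance using n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)². Here the control rate a is 0.7, the treated rate b is 0.3, and their mean m is 0.5. Rounding up gives 24 evaluable mice per arm.

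3. Allow for your normal losses. If about one mouse in ten cannot be evaluated, enroll 27 per arm.

4. Resect at 0.8–1 cm³ as before, then randomize to drug or vehicle. Keep the five-week interval, since that is the schedule your validation covers.

5. Hold the luciferin dose, time to imaging and camera settings constant. Include animals from both arms in each session, and conceal their allocation from the person scoring them.

6. Compare the two proportions with your prespecified test, and report the difference with its confidence interval. Describe the outcome as metastasis detected by ex vivo imaging, and account for any excluded animals.

You do not need another strain pilot or a change of primary endpoint before you begin.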